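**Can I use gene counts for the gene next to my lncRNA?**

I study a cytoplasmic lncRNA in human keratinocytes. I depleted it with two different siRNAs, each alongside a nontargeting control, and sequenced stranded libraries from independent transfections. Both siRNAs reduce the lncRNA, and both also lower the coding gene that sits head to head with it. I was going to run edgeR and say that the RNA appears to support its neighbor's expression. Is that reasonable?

**Best answer:** Yes, that analysis suits your experiment.

The same conclusion would be risky if you had cut the locus out of the genome. Excision can take away transcript ends on both strands while leaving their promoters active. The resulting longer RNAs can run into an adjacent gene, including a head-to-head one, and change its counts for reasons unrelated to the lncRNA's normal job. You would then need to compare coverage on each strand across the region before interpreting anything.

You used siRNAs against a cytoplasmic RNA, so every termination signal is still in the chromosome, and that concern does not apply.

Run edgeR on the raw counts with transfection batch in the design. Contrast each siRNA with the control separately, and show both the knockdown efficiency and the neighbor's fold change. As in any RNAi experiment, check that neither siRNA has an obvious match to the neighbor, including seed matches in its 3′ UTR. If both contrasts hold up, your wording is fair, although the effect could be indirect.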